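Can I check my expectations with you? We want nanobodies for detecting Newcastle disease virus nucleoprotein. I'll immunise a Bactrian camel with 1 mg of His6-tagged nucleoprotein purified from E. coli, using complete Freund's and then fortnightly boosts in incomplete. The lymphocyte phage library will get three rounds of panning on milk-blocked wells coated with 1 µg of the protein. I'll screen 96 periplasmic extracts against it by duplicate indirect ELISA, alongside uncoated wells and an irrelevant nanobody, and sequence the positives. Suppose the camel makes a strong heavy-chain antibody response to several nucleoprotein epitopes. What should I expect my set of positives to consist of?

The obvious expectation is a set of nucleoprotein-specific nanobodies. The camel has expanded and affinity-matured B cells against several epitopes, your library samples those cells, and three rounds of panning should enrich their clones strongly. I'd expect many of the 96 extracts, quite possibly most, to be positive.

What could undo that? The His6 tag is present during immunisation, panning and screening, and neither uncoated wells nor an irrelevant nanobody would expose a tag binder. So one could get through. But for tag binders to make up much of your set, they would have to rival the nucleoprotein binders in starting abundance or outcompete them during selection.

That seems unlikely here. The tag is six residues on a protein of roughly 490, and it is flexible and usually weakly immunogenic. Nanobodies tend to favour folded surfaces and clefts over short, floppy peptides. Nucleoprotein also tends to assemble into rings and helices that display its folded surfaces repeatedly, and we're already supposing a strong response to several of its epitopes. Panning presents those epitopes alongside the tag in every round, so a rare tag binder has no particular advantage. Much the same goes for traces of E. coli protein in a reasonably pure preparation, which occupy little of the coated surface.

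What panning will do is narrow the diversity. Clones that bind tightly, display well and recognise epitopes left accessible on plastic will recur, so sequencing should collapse your positives into a smaller number of CDR3 families. My rough guess is a handful to a dozen, with some sharing an epitope.

So the obvious reading holds. Expect mostly or entirely genuine nucleoprotein binders, comprising a few dominant families with repeated or closely related sequences and some rarer ones, probably covering more than one epitope.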